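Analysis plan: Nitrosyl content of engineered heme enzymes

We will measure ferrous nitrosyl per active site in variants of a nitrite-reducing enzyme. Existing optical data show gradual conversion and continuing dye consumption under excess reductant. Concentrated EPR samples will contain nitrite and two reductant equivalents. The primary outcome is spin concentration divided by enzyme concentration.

Primary estimates will come from samples reduced anaerobically for 30 minutes, supplemented with 30 equivalents of diethylamine NONOate, and kept sealed 60 minutes more before freezing. This donor's NO opposes dissociation, which otherwise costs half to two thirds of the signal as electrons run out. The long incubation accommodates slow formation, tentatively attributed to proximal ligand loss driving an uphill reduction. Because these settings are not optimized, each variant's freezing time will be checked against its heme absorbance plateau. Aliquots frozen before supplementation will serve only as intensity and line-shape controls.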